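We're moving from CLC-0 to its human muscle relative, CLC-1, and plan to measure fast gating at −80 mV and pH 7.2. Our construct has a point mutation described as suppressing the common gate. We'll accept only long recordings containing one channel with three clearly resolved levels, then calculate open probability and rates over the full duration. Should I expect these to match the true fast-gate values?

The usual concern would be CLC-1's tiny current, but your requirement for clearly resolved levels takes care of that.

I'm less sure about reading "suppressing" as "eliminating". Disabled systems often keep some activity, and it can be enough to move a measurement considerably. One light-controlled RNA editor, for instance, edits in the dark because its abundant enzyme remains active without being recruited to the target.

Your equivalent of dark editing would be occasional closure of the common gate, which shuts both pores. Your analysis would assign that time to the fast gates. I therefore suspect that open probability and opening rate will read low, with closing rate little affected, though this needs checking in your mutant.

There is a close precedent. At −60 mV and pH 7.4, CLC-0 Y512A inactivates frequently despite its reputation, and closures under 200 ms blend into the fast distribution. The remedy there is the cleaner C212S background, or exclusion of closures beyond five fast time constants, about 50 ms.

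Don't borrow that duration. Plot your own cumulative zero-current dwells semilogarithmically and look for a tail above the initial line. If it separates, remove events beyond five fitted time constants, including their transitions, and check that the occupancies are binomial. If the components overlap or that check fails, fit a model with explicit common-gate closed states.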